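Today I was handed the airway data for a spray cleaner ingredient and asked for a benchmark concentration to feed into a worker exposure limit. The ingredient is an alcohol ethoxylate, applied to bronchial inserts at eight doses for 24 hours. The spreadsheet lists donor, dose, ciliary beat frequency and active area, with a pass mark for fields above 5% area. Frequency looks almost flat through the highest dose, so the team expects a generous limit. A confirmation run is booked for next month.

Frequency and active area are computed from the same flickering pixels, and both can look respectable over mostly dead tissue. Those pass marks therefore cannot tell me that anything survived, and the flat curve could inflate the limit.

I'll hold the number until the confirmation run supplies health data from the filmed inserts. I need basolateral medium for lactate dehydrogenase (LDH), then videos, a wash, resistance, resazurin and representative histology. Viability will be 100 × (sample − blank)/(vehicle − blank), matched by donor and run.

Inserts under 50% with corroborating LDH release, barrier collapse or cell loss will leave both fits and be reported as cytotoxic. That threshold is only a proposal, so I'll check it against pilot sections, lock it, and afterward refit at 30%, at 70% and without exclusions.

Survivors with little active area stay in, although their frequencies count only with visible beating above noise. If too few doses remain, I'll give the highest no-effect and lowest effect doses. I'll also check whether resistance or LDH responds earlier before anyone sets a limit.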